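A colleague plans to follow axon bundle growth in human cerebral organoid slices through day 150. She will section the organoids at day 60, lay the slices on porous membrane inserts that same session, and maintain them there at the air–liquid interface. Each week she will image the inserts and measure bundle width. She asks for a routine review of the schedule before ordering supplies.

The schedule is sound. The point to check in a plan with early sectioning is where the slices spend the time between cutting and attachment. Mature slices held floating for days or weeks fail to stick when moved to coated glass in a chip. For that kind of work, the organoids should remain whole until plating day, even at the cost of some core necrosis.

Here, the slices are placed on their membranes as soon as they are cut, and they stay there for the whole experiment. They attach while fresh, spend no days in suspension, and are never asked to settle on a second surface. Although the measurements continue for three months, there is no delayed plating step.

Early cutting also brings a real benefit. Intact organoids often become necrotic inside after about 100 days, whereas thin slices receive more oxygen and nutrients. Waiting would give up that advantage and lose the early imaging weeks.

She should order the inserts and section at day 60 as planned.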